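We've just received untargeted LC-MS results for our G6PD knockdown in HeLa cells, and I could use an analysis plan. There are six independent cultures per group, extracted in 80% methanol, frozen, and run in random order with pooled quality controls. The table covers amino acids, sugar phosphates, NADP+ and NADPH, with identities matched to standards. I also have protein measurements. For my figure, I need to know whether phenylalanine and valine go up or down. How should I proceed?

A quick reading of a panel like this can give the wrong direction for the NADP pool. Those cofactors deteriorate and interconvert in ordinary extracts, possibly to different extents in knockdown and control samples. A claim about them would call for a look at related metabolites and a targeted assay of fresh cells.

Your figure, however, concerns phenylalanine and valine. Both are stable through methanol extraction and frozen storage, so go ahead with the data you have.

1. Make the usual checks that both peaks are cleanly integrated, well above the blanks and steady across the pooled controls.

2. Divide each peak area by the protein value for that culture, and take log2.

3. Compare the groups using Welch's t-test. Adjust for two comparisons if you chose these amino acids beforehand, or across the panel if you picked them after looking.

4. Back-transform each difference and its confidence limits, and plot the fold change beside the individual cultures.

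Describe the results as relative abundances. This figure requires no new cultures or special extraction.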